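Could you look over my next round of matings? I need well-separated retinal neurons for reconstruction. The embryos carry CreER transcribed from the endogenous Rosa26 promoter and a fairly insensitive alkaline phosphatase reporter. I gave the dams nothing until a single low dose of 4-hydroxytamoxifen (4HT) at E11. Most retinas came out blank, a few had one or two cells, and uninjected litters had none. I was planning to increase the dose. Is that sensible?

Yes, increase the dose. Blank retinas call for a different remedy when CreER depends on a Tet-responsive promoter, which can lose inducibility if left idle in the early embryo. Those animals need doxycycline at around E3, and more 4HT cannot substitute. Your CreER comes directly from the Rosa26 promoter, so that concern does not apply. A low dose with an insensitive reporter readily explains your counts.

1. Keep the injection at E11 and test your present dose alongside twofold and fourfold increases, within your approved limits. Use fresh 4HT and watch for pregnancy loss.
2. Use several litters per dose, and retain a vehicle-only group to monitor background.
3. Grade each retina as empty, sparse (1–50 cells) or crowded, and note whether the arbors can be followed.
4. Adopt the dose giving the largest share of traceable retinas. Divide the number you need by that share to set the minimum collection.

If even the top dose gives little, verify the drug and stain with a known responsive cross, then consider a more sensitive reporter.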